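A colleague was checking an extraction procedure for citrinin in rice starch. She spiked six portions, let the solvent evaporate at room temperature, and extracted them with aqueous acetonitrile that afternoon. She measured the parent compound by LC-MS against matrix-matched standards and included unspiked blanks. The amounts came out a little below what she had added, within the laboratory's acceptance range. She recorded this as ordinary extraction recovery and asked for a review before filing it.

Her reading is sound. Covalent binding becomes a concern when citrinin has been heated with starch, as in baking. Testing for it then takes real starch, α-amylase digestion and a search for conjugates that have lost water and CO₂, such as m/z 369.154, because the stand-in methyl glucoside can consume citrinin without giving detectable conjugates. Her portions stayed at room temperature from spiking to extraction, so the heat that drives this reaction was absent. Solvent extraction and measurement of the parent answer her question, and she can file the recovery as written.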